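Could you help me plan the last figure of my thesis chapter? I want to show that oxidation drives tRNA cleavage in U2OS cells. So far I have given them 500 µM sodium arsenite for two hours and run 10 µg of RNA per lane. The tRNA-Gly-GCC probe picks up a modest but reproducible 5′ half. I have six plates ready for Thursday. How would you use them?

The customary plan is to repeat the arsenite treatment and label it oxidative stress. Unfortunately, the antioxidant N-acetylcysteine (NAC) leaves that cleavage intact, so the figure would not support your claim, although some redox contribution remains possible.

Build it around menadione, whose effect NAC abolishes. Give four plates vehicle, 5 mM NAC, 100 µM menadione, or menadione with NAC. Give the remaining two 500 µM arsenite, with and without NAC. Harvest everything at two hours. Probe for the glycine half, the initiator tRNA-Met 5′ half, and precursor tRNA-Tyr fragments, which mark inhibition of the RTCB ligase.

Menadione should give your strongest band because it releases RNases from RNH1 while also disabling RTCB, which probably reseals their cuts. Arsenite supplies only the release. Don't substitute peroxide, which supplies only the ligase inhibition and yields hardly any halves.

Labs have not all seen the same pattern, so treat Thursday as a check on your own stock. Then replicate, adding a non-thiol antioxidant, since NAC might protect simply by reacting with menadione.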